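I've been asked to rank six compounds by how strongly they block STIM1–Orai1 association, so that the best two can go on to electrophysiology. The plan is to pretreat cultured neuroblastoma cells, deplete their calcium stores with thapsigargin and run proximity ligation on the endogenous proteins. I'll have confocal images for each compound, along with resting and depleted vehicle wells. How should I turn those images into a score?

I should measure spot count, area and intensity, and let the vehicle controls pick the score. Depletion can enlarge these spots without detectably adding any, so counting alone could leave me no response to inhibit. Evidence for flat counts is thin, and counts can also rise; labs differ for unknown reasons. I'll therefore check resting, depleted and single-antibody wells first, ideally in three independent runs. I'll report all three measures and rank the compounds on whichever most reproducibly separates resting from depleted cells, fixing that choice before the screen.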